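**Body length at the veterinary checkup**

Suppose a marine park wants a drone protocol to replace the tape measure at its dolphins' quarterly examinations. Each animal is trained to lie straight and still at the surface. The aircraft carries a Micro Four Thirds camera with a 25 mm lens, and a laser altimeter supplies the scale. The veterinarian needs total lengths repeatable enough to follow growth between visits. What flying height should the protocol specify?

The natural choice is a close hover, around 16 m, but its detailed pictures give less repeatable lengths. Expect scatter of 2–3% there, against about 1% from 40–50 m, with little or no loss of average accuracy on climbing. Length equals pixel count × pixel pitch × height ÷ focal length, so a given height error counts roughly three times as much in the close hover. That may well account for the difference, though the advantage holds whatever its source. Specify 45 m for the checkups, with a calibrated lens and tilt correction for an airframe-mounted laser.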